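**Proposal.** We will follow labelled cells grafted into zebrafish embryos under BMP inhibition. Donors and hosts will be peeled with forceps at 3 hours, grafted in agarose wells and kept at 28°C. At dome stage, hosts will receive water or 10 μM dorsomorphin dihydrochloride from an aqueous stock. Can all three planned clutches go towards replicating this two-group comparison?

**Review.** Bath dosing made me check what separates the solution from the cells, since an intervening layer can make responsive tissue seem indifferent. This salt reportedly dorsalizes zebrafish much less when their chorions remain on, probably because less gets through. Replication would merely repeat that underestimate.

However, that requires a chorion at the time of dosing, and yours come off more than an hour earlier for grafting. You need no additional groups to examine it. Use all three clutches as proposed, dividing each between drug and water and treating the clutch as the replicate. Add 5 μL of 10 mM stock per 5 mL of medium, incubate in the dark, and expect moderate dorsalization.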